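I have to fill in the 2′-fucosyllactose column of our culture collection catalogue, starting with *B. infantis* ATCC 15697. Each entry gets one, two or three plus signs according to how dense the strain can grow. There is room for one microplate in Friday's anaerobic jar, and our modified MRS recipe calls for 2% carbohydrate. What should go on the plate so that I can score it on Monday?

The recipe's 2% alone could cost this strain a plus sign. Its final OD is highest at 0.4–0.8% of this sugar and drops by nearly half by 2%. Too little sugar also lowers it, so I need to see both sides of the peak. I'll fill replicate wells at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, with identical medium strength throughout. On Monday I'll resuspend, read OD600 and award the score from the top of that curve, entering the concentration beside it.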